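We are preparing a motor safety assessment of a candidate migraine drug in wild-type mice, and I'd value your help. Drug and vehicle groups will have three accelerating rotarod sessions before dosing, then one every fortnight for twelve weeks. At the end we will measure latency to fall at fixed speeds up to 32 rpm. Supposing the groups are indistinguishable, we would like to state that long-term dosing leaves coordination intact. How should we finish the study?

A quick verdict of "coordination intact" would treat success on a well-known apparatus as proof that nothing is wrong. Pgc1α SINE knockout mice with rotarod experience match equally practised controls at every speed of a demanding fixed-speed test, and are nevertheless impaired on an unfamiliar reversing rod. That pattern has not been established for drug effects, so use the following plan as a starting point, with the check in step 5.

1. Log every rod session for each mouse, including its protocol, the number of trials and the animal's age. Keep reversals out of these sessions so that they remain new.

2. At week twelve, run the fixed-speed test. Give two trials accelerating from 0 to 10 rpm, then two each at 16, 20, 24, 28 and 32 rpm. Allow up to 60 seconds per trial and at least 5 minutes between trials.

3. Make the key addition, which is two trials at 10 rpm with the rod reversing about every 15 seconds. Let each last up to 5 minutes, and compare latency to fall between drug and vehicle groups.

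4. Repeat the familiar accelerating protocol that week. Keep the interval after dosing the same for all tests, so that neither age nor dose timing accounts for a difference between tasks.

5. To check whether practice hides a drug effect, reserve littermates for both treatments now. Match them for age, site and handling, but keep them off the rod until the final fixed-speed test. A clearly larger treatment gap in these untrained mice would support masking by practice. Without that comparison, masking is only a possible explanation.

6. Present every null result with its training history.

If treated mice fall sooner on the reversing rod or in the untrained comparison, report impaired motor performance. If they match vehicle mice throughout, report no detectable impairment at this dose, including on a demanding task that was new to them.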